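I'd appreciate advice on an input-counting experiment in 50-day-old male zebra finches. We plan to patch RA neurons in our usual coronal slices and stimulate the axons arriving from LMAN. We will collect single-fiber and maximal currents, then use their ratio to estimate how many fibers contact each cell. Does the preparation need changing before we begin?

Keep your coronal slices, since they are the appropriate cut for LMAN inputs. The plane becomes a concern when counting HVC inputs, where a straight parasagittal cut may produce smaller maximal currents than a 26° tilt and the two should be compared. Your axons come from LMAN and enter RA by a different route, so that comparison has no bearing here. Cut every bird coronally, divide each cell's maximal current by the mean single-fiber current from your 50-day birds, and report the result as a minimum number of inputs.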